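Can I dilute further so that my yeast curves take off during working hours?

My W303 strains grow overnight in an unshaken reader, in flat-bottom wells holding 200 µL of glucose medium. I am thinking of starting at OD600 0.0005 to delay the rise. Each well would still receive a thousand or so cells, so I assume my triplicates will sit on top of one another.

Shift your start time instead, and inoculate near OD600 0.01 in the same 200 µL. At 0.0005, expect visibly different triplicates despite nearly equal cell numbers. The cells settle far apart and form little colonies, and each curve depends on how those happen to line up with the light path. A heavier seeding grows into one even sheet.

The cutoff is not well established. To find yours, set up a few densities with four wells each, and use the lowest whose curves overlay and whose floors are evenly covered the next day.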